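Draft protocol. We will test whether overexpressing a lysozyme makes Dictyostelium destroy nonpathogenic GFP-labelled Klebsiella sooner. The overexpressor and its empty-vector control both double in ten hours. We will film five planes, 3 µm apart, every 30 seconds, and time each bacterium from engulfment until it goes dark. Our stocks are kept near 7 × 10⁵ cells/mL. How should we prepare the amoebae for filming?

Comments. Bacteria drifting out of focus could be scored as destroyed, but your five planes cover that. More consequential is that you seek an improvement in something already done very well. When a reference finishes almost at once, even a better performer can beat it only narrowly, and scatter hides the margin.

At your stock density, wild-type amoebae extinguish Klebsiella in 3–5 minutes, just six to ten frames. An effective lysozyme could therefore look useless. Slow the control first. For reasons unknown, growth to 2–5 × 10⁶/mL extends the half-life to about 17 minutes without obviously impairing uptake.

1. Film controls alone, harvested at 0.7, 2, 3.5 and 5 × 10⁶/mL.
2. Fix the lowest density giving median fluorescence survival of 15–20 minutes with normal movement and feeding.
3. Grow both lines to it. For 3 × 10⁶/mL, seed 5.7 × 10⁵/mL a day ahead.
4. Count at harvest and match closely, because a denser control would flatter the overexpressor.
5. Film for two hours, following about 30 bacteria per line in each of eight independent experiments.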